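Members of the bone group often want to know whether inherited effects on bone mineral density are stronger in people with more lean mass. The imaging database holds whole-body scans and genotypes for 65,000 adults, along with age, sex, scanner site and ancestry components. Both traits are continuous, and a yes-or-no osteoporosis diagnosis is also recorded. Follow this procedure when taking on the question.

The central rule is to use the polygenic score for lean mass in the final interaction term. Lean mass (L) is heritable, and density (D) might modify its genetic effects. If so, L contains g×D for some genetic value g. An interaction score will pick up g, and its product with measured L will contain roughly g²×D, creating a signal in the wrong direction. The coefficient itself is biased, so robust standard errors and replication offer no protection.

1. **Prepare the sample.** Remove relatives, standardize L and D, and assign 80% to discovery and 20% to testing. Separation keeps overfitted weights from inflating the test.
2. **Scan density in discovery.** Fit D ~ aⱼGⱼ + L + bⱼ(Gⱼ×L) + covariates for every variant dosage Gⱼ to obtain additive and interaction weights.
3. **Scan lean mass in discovery.** Fit L ~ dⱼGⱼ + covariates. These weights provide a stand-in for L that does not carry g×D.
4. **Score the test set.** Calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_L = ΣdⱼGⱼ. Stop if S_L predicts L poorly, as the test would be uninformative.
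5. **Test the product.** Fit D = β₀ + β₁S_add + β₂L + β₃S_int + β₄(S_int×S_L) + covariates + ε and test β₄ = 0. Retain measured L and S_int to account for their main effects.
6. **Reverse the roles.** Repeat steps 2–5 with the traits exchanged, since each direction needs its own weights.
7. **Adjust the threshold.** Count two tests for every trait pair examined.
8. **Check performance.** Evidence for this procedure is largely simulated, and the claim about robust errors rests on algebra. Simulate null and one-way interactions on our genotypes, with and without exposure-dependent residual variance, and analyze both directions.

Prefer density to the diagnosis, because S_L captures only part of L and uncommon binary outcomes leave little power. One significant direction supports asymmetry if the other test was adequately powered, but does not identify a causal effect. Two may reflect modification both ways. Record a signal found only with measured L as unresolved.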